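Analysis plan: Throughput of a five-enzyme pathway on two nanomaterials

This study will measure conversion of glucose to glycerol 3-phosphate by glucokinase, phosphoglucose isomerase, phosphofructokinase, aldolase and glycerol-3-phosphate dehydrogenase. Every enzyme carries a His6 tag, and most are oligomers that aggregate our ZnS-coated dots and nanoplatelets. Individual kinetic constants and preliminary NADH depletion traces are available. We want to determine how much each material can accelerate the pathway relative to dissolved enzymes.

A quick estimate from premixed enzymes could understate what either material can deliver. Attachment is rapid and strong, so the loading sequence probably shapes which enzymes sit together. We therefore treat assembly as the primary factor, with five conditions per material.

- Forward samples receive enzymes onto particles in pathway order, at 10-minute intervals.
- Portioned samples receive one fifth of the particles before each enzyme, in pathway order, with 10 minutes between additions.
- Premixed samples receive particles last.
- Reverse samples follow the forward schedule backward.
- Free samples contain no particles.

All conditions will run in triplicate without shaking, sharing the same low nanomolar enzyme concentrations and final incubation. Flux will be the earliest linear slope after the lag. We will report its ratio to both the free and premixed values, with uncertainty.

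We predict that forward will exceed premixed, that reverse will trail both, and that portioning will add a further gain on dots. Portioning is unproven on platelets, and findings elsewhere are mixed, so our measured ranking will decide which preparation advances to particle titration.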